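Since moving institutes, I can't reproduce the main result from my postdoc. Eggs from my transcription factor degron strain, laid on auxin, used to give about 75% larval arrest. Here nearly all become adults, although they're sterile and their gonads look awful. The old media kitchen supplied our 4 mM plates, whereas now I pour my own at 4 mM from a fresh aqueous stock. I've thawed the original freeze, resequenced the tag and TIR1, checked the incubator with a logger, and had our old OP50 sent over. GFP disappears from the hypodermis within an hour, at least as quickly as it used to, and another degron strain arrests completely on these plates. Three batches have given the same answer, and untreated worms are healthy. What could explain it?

Your aqueous stock makes me suspect you've changed auxins. Plain IAA barely dissolves in water, so you're probably using K-NAA, while the kitchen probably used IAA in ethanol, typically 1% final. Ask for their recipe, and check that yours isn't an IAA salt.

The same strain can arrest on IAA yet reach adulthood on K-NAA. Why is unclear, but hypodermal GFP loss could miss protein remaining in embryos or the cells responsible for arrest. Which auxin is stronger depends on the target, so your other strain only shows that the plates are active.

Compare your current plates, plain medium, 4 mM IAA in ethanol, and ethanol alone, including TIR1-only animals and checking GFP in embryos and other tissues. If IAA restores arrest with healthy controls, your result stands, so use IAA and report the difference. Adding 1% ethanol to your current plates tests for a solvent contribution. Treating mothers from L4, or examining a null, should help establish the full phenotype.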